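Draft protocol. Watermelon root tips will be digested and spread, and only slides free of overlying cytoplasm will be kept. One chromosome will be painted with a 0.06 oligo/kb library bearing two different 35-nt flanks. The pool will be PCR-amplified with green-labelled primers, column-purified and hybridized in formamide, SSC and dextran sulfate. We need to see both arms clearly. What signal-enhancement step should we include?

Comments. Cytoplasmic haze often troubles the green channel, but your slide selection already addresses it.

The choice turns on the probe having two strands. Wherever both can anneal to a target, the sequences available for detection include the complements of those originally designed. Treating this library as having just two flanks would thus waste half its sites and could leave the sparser arm indistinct.

For cucumber paints, four dual-labelled secondary oligos beat two in spite of their mutual complementarity, and rival single-stranded probes. Watermelon probably behaves similarly, but needs the comparison below.

1. Shorten each flank by the 2 nt adjoining the genomic segment.
2. Order both 33-mers and both reverse complements with the primer dye at each end, and premix at 10 µM.
3. Denature about 1 µL each of premix and probe together in 18–20 µL of hybridization mix.
4. Apply to the denatured slide, incubate overnight at 37°C, and wash normally.
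5. Image slides with zero, two and four secondaries at one exposure. Adopt four if, as expected, they show the sparser arm best against background.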